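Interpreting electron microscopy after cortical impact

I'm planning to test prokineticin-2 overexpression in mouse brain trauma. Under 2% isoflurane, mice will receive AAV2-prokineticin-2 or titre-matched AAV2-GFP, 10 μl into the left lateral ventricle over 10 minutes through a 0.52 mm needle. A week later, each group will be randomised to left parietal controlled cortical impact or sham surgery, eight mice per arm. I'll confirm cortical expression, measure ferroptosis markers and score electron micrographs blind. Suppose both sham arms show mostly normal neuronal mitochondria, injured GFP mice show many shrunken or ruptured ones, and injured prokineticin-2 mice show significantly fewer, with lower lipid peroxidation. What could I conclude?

Let's start with what mitochondrial scoring relies on: the tissue must look normal unless our injury has changed it. Our brains have already had an injection, and 10 μl through a 0.52 mm needle is substantial for a mouse ventricle. Could pressure, the needle track or the virus have damaged the mitochondria? To explain our result, that damage would have to be widespread in the sampled cortex and differ between vectors. Yet both sham arms had the same injection and show mostly normal mitochondria. Subtle priming by the injection remains possible, but both injured arms share the procedure and viral dose, so it is a poor explanation for their difference.

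Next, the shrunken, dense mitochondria associated with ferroptosis were characterised largely in cultured cells given a defined trigger. Contused cortex contains mechanical damage, ischaemia, calcium overload and several kinds of cell death at once. Rupture in particular is not specific to ferroptosis. Lower lipid peroxidation makes that interpretation more credible, although it could also follow from less injury generally. This limits how firmly we can name the mechanism, while leaving the protection intact.

We might also wonder whether ventricular AAV2 reaches enough cortex within a week, since its spread is limited. But we are confirming cortical expression, and prokineticin-2 is secreted, so it need not be made in every neuron we score.

With matched sampling around the lesion, we can conclude that prokineticin-2 overexpression established before impact reduces trauma-induced neuronal mitochondrial damage and lipid peroxidation at the time examined, relative to the GFP vector. That is consistent with reduced ferroptosis. Showing that ferroptosis is the pathway responsible, that the protection improves function, or that treatment works after injury would take further experiments.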